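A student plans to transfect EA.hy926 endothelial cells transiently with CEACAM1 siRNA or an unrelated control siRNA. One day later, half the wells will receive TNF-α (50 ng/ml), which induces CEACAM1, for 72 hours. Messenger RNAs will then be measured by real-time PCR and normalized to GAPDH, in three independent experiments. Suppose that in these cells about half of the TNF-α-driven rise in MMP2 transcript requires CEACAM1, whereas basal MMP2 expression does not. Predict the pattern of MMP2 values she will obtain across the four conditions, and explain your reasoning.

Your prediction depends mainly on whether CEACAM1 stays suppressed while TNF-α is acting. Harvest falls four days after transfection, and EA.hy926 cells dilute the siRNA as they divide. To hide the difference, though, CEACAM1 would have to recover for much of the treatment. An effective siRNA usually works for roughly four to seven days, and division slows as the wells become confluent. MMP2 mRNA at harvest also reflects signalling over the preceding period, so a little late recovery should only narrow the gap.

You might also wonder whether induction by TNF-α could overwhelm the knockdown. The silencing complex acts catalytically and will already be loaded when TNF-α arrives, so it should keep removing a broadly similar fraction of the transcript as production rises. CEACAM1 may increase somewhat in the knockdown wells while staying well below that in stimulated controls. Any pre-existing protein that lingers after the first day matters little if most CEACAM1 is newly induced. Measuring CEACAM1 in the same samples will show how much suppression remained.

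I would expect the two unstimulated groups to have about the same MMP2 level, because basal expression does not need CEACAM1. Control siRNA plus TNF-α should give the highest value, and CEACAM1 siRNA plus TNF-α should be intermediate, still above baseline because the CEACAM1-independent response remains. For illustration, if TNF-α triples MMP2, the values would be about 1 for untreated control, 1 for untreated knockdown, 3 for stimulated control and 2 for stimulated knockdown. With a realistic knockdown of 70 to 80 percent, that last value might be roughly 2.2 to 2.3. It is the rise above baseline that is approximately halved, so the total falls by less than half.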